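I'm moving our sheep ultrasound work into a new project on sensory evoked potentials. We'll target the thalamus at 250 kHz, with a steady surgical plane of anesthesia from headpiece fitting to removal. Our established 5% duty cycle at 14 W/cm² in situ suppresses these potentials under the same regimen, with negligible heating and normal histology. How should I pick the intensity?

Tissue damage is the natural concern, and your heating and histology results answer it for this exposure. Reusing a dose in a new project can also go wrong when the subjects become able to react to it. Awake sheep commonly shake their heads at this intensity, for reasons unknown, and need it cut to about a third.

That problem requires a conscious animal, however, and yours are anesthetized for every sonication, just as when the dose was established.

Keep 14 W/cm² in situ for all of them. With skull transmission of about 0.26, set roughly 54 W/cm² in free water, retain your 5% duty cycle, and run your usual baseline and control recordings.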